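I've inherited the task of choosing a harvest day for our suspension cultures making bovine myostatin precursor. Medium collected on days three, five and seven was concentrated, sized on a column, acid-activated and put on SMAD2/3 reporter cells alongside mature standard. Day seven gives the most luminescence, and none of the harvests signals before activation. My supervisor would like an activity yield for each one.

A SMAD2/3 reporter responds to several related ligands, and acid can unmask activity from the producer cells along with our myostatin. Older medium might simply contain more of that material. Quiet untreated wells cannot settle this, because a latent contaminant would be quiet too, and it would dilute just as smoothly.

I therefore want to rank the harvests by what GASP1 takes away. Every day needs its own empty-vector counterpart, carried through identical volumes and fractions. I'll keep harvests, mocks and buffer at pH 2.5 for sixty minutes, neutralize, and plate unsaturated dilutions in pairs, one receiving 100 nM GASP1. A comparable dose of mature myostatin must go silent with it.

For each pair, I'll read two concentrations from the curve, take their difference and scale by the dilution. That assumes the activities add, which I'll test through dilution agreement and a standard spike in activated mock. Whatever resists blocking should track that day's mock, and a harvest dominated by it needs more purification.

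Before recommending a day, I'll verify that its unacidified material gives blockable signal on cells expressing the tolloid protease TLL2.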